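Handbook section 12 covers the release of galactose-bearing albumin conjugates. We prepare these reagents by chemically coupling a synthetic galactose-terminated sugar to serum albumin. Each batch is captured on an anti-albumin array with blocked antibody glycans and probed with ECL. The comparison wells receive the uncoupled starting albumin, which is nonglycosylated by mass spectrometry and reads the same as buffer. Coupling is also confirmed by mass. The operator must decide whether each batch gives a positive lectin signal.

Signal arises when ECL binds sugars on captured albumin. Yeast-made controls bearing high-mannose glycans can also bind ECL and inflate cutoffs, although laboratories report mixed results. This albumin has no glycans, so the usual procedure applies.

1. Confirm equal capture with an antibody, because loading affects signal.
2. Check uncoupled albumin against buffer on each slide, since measured binding qualifies a control.
3. Set the cutoff at its replicate mean plus three standard deviations to allow for noise.
4. Accept batches exceeding it at nonsaturating input, because saturation distorts comparisons.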